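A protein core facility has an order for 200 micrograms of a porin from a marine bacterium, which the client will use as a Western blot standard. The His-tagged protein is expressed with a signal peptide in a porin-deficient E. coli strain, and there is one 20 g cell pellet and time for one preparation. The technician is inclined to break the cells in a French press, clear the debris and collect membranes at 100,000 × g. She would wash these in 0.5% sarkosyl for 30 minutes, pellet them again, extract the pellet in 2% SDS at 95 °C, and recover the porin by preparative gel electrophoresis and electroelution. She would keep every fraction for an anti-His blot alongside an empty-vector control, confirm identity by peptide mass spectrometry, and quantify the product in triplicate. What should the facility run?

A Western blot standard needs the correct polypeptide in a known amount, so the loss of native structure in hot SDS does no harm. Yield is also unlikely to be limiting. Two hundred micrograms from 20 g of cells requires only modest expression, even allowing for substantial electroelution losses. Contamination by similarly sized host proteins is possible, since porin-deficient strains may retain OmpA, but the major porins are absent, and the empty-vector control and mass spectrometry should reveal a wrongly chosen band.

The least certain step is the sarkosyl wash. It works because native E. coli outer membrane proteins sit in a tightly packed, lipopolysaccharide-rich membrane that resists the detergent. A marine porin in a foreign host may assemble less securely and dissolve with the inner membrane. It might also aggregate before assembly and sediment with the debris. A signal peptide guarantees neither export nor insertion, and the stated facts cannot establish which outcome is likeliest.

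Either diversion would be serious if only the final pellet were saved. Here, however, every fraction is kept and blotted, so the protein would remain available. Aggregates can be dissolved in the same hot SDS, and a sarkosyl supernatant can be concentrated for the same preparative gel. A separate detergent trial would therefore spend material to learn what the planned blot will already show. Adding nickel chromatography would likewise introduce losses without an evident need, as this use does not demand exceptional purity.

The facility should run the preparation as the technician proposes, reading her fraction blot before loading the preparative gel and taking forward whichever fraction holds the most full-length porin. The planned identity check and triplicate quantification are sufficient for release.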